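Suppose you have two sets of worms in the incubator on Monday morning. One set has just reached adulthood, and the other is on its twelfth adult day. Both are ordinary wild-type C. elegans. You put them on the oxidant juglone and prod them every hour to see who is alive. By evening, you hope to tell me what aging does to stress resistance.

Well, your old worms might win. Juglone resistance can start low, crest around day 3 and then fall, and you skipped the crest. Perhaps the youngest swallow more, but that's untested. Defenses may really be building, since resistance to severe peroxide can climb until about day 10, even with feeding impaired. So test days 1, 3, 5, 8 and 12 together, and measure the fall from whichever does best. Then see whether paraquat and heat give the same order. Labs get mixed results here, so pilot it with your own worms.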